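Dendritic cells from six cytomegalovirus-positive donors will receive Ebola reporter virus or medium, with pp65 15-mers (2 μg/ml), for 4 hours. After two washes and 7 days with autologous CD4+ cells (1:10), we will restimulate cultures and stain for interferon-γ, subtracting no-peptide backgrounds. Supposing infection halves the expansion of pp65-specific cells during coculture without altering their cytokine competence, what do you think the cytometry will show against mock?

Your stain counts cells that make interferon-γ on restimulation, as a fraction of CD4+ cells. With competence unchanged, that tracks the abundance of pp65-specific cells. Bystander activation or lingering stimulation could also give signal, but these appear in the no-peptide wells and should be small by day 7. If infection did nothing, the corrected frequencies would match mock.

The denominator could hide a difference if specific cells dominated the culture, since halving them would also shrink the total. At plausible frequencies this is minor. For illustration, 10 specific cells per 90 others becomes 5 per 90, giving 5.3% against 10%. Non-specific cells would have to fall by nearly half as well to erase the difference.

Adding peptide with the virus means loading largely precedes viral protein expression, which might affect how much suppression develops. But both arms get the same pulse, these peptides are unlikely to alter entry, and infection continues during coculture. Timing therefore gives no reason to misread the halving you have supposed.

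I expect the background-subtracted interferon-γ-positive frequency to be about half of each donor's mock value, or slightly above half, with similar staining intensity per positive cell. That will reflect fewer specific cells, each responding normally.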